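When does "no difference" mean that nothing is wrong? Consider a Borrelia mutant that reaches the same numbers as its parent in mice lacking adaptive immunity. Given fewer bacteria to start with, it can fall far behind. The usual dose probably lets both strains reach the host's limit. An outcome that a fraction of normal ability can achieve cannot show that the rest is present.

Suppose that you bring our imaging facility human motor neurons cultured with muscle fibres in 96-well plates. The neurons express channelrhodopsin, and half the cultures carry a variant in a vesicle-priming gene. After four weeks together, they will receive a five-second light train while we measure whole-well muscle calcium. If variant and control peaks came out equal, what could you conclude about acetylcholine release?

The measurement lies beyond an amplifying step, where modest input may already yield a full response. Release takes the place of colonising ability, and the calcium peak that of the final bacterial count. Equality would show only that the muscle responds normally to this train. Calling release intact could dismiss a damaging variant.

In pooled C. elegans, severe priming or loading defects can leave the peak unchanged, probably because muscle compensates by becoming more excitable. They appear as earlier fatigue, so the useful change there is in duration, whereas in the mice it is in dose. Whether your cultures behave this way needs checking.

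Book a pilot that includes a line with a confirmed priming or loading defect, which should fade early if the method transfers. Record a baseline and about 120 seconds of stimulation in three independent cultures. Subtract the light offset, normalise each trace to its peak, and compare the decline over a late window fixed from the pilot.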